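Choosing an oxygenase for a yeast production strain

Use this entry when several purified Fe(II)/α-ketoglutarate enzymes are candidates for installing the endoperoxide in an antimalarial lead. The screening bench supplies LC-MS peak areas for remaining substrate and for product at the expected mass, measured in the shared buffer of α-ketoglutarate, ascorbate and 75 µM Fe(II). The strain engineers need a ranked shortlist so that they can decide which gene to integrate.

1. Before ranking, reassay without added iron, using enzymes purified without chelators. Their bound metal may suffice, whereas free Fe(II) can turn the endoperoxide into an equal-mass isomer.
2. Run supplemented reactions alongside, quench without acid, and compare retention times. A replacement peak is a suspected artifact.
3. Challenge the original product with Fe(II) and ascorbate alone, because precedent for this artifact is limited.
4. Load inactive candidates with iron and desalt them, since they may lack metal.
5. Rank by confirmed endoperoxide, because substrate consumption cannot distinguish the products.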